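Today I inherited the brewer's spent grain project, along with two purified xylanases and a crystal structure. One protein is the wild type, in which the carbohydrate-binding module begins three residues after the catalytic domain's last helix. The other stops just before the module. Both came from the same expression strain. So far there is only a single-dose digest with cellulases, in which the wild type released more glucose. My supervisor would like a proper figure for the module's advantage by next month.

Before ordering anything, I should ask whether this deletion is a fair comparator. It might not be if the domains were separated by a long, sugar-coated linker. Taking off only the module would leave that linker trailing, which can hurt performance on biomass and flatter the module. Reports on that effect conflict, so the way to check is to make both truncations, with and without the linker, and compare their doses at equal yield.

But the structure shows just three residues between helix and module. There is no trailing segment to remove. Those residues are the margin I would leave on a bare catalytic domain anyway, and shaving them off might only loosen the fold. I will use the two proteins I was given.

First I will run melting curves, so that I can set the digests comfortably below the point where either protein unfolds. I will also recheck concentrations and measure turnover on purified xylan, which tells me whether the deletion changed catalysis itself. All additions will be in moles, since the proteins differ in mass.

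Most of my effort belongs in the titration, because one dose cannot tell me how much extra enzyme makes up for the missing module. I will hold grain, cellulases and incubation time constant and vary each xylanase over at least two orders of magnitude. I want replicates, a blank without xylanase, and extra points at the dilute end.

From each curve I will interpolate the amount needed for the same glucose release. The deletion's dose divided by the wild type's dose is the figure my supervisor wants. I will work it out at three targets with error bars, trusting it least where the curves level off.

I can report that as the module's advantage, noting the solids content because a thicker mash could give a smaller number.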